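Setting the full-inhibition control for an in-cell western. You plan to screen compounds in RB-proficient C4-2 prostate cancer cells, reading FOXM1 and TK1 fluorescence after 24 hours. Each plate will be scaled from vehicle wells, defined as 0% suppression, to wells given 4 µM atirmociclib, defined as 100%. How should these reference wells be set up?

The usual choice is the highest dose, but that can understate full suppression and inflate every score. In such cells, several E2F-regulated proteins fall at lower atirmociclib doses and partly recover at 4 µM, perhaps through inhibition of other CDKs. First compare vehicle, 4 µM and several lower doses by blot and DNA staining at 24 hours. Include AU2-94, a more selective inhibitor, and an RB-deficient line, and measure growth. If markers rebound, G2/M increases or RB-deficient cells grow poorly, give the reference wells a lower dose that suppresses the markers and arrests cells in G1.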